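An assay that depends on one landmark misses whatever lacks it. A gene trap, for example, joins a gene's RNA to a fluorescent reporter. Cells sometimes make the join farther along than designed, dropping the stretch that the usual primers bind. The reporter still glows, but the search finds nothing, or only the minority of transcripts that match the design. Such an assay confirms expectations while hiding the exceptions.

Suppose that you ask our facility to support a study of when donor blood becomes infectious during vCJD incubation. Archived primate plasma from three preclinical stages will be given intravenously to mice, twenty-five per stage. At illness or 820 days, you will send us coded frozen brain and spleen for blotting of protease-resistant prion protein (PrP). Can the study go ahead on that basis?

Your landmark is the blot signal, and atypical infections lack it just as the shortened transcripts lack the primer site. Plasma favours these forms. Mice, including outwardly healthy old ones, can have deposits detectable only by spinal cord immunohistochemistry, while sick mice can have transmissible disease without detectable abnormal PrP. The omission that could exaggerate a filter's protection could here make infectious plasma seem harmless.

Primers can be moved into the reporter, but no single PrP test covers every case. Please also send fixed half-brain, spleen, and cervical, thoracic and lumbar cord from every mouse and from age-matched uninfected controls, with records of limb and tail weakness. We will immunostain them and score lesions blind, reporting "no infection detected" only when signs, lesions and abnormal PrP are all absent.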